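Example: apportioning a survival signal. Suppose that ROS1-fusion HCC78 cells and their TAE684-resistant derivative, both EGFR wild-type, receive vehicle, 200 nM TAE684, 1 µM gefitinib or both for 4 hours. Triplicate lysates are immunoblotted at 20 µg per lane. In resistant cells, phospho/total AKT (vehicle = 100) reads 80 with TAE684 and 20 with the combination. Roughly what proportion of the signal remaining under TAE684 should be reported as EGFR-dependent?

The relevant denominator is the signal that survives TAE684, which is 80 units. Adding gefitinib lowers this to 20, so it removes 60 of those 80 units. Because both readings are phospho/total ratios on the same vehicle scale, they can be compared directly, and four hours is short enough that cell loss or selection should contribute little.

The main question is whether gefitinib-sensitive can be read as EGFR-dependent, since at 1 µM the drug could inhibit other kinases. To change the interpretation, an off-target kinase would have to supply a substantial share of the 60 units lost. Gefitinib is fairly selective at this concentration, which is a conventional dose for suppressing wild-type EGFR in cells. Its better-known secondary targets, such as RIPK2 and GAK, are not likely major drivers of AKT here. Some direct HER2 inhibition is possible, but it is considerably weaker, and loss of signalling through EGFR-containing heterodimers still counts as EGFR dependence. Nor does the absence of an EGFR mutation argue against the reading, because ligand-activated wild-type receptor can readily sustain AKT. An off-target effect is therefore unlikely to account for much of the fall.

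A second consideration is that ROS1 and EGFR converge on the same pathway, so their contributions need not be additive. That would matter when dividing up the signal in untreated cells, but the question concerns only cells already under TAE684, for which the combination is the correct comparison.

The proportion to report is (80 − 20)/80, so roughly 75% of the phospho-AKT signal remaining under TAE684 is EGFR-dependent, as judged by sensitivity to 1 µM gefitinib. This corresponds to 60% of the vehicle signal, while the other quarter of the remainder persists with both drugs.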